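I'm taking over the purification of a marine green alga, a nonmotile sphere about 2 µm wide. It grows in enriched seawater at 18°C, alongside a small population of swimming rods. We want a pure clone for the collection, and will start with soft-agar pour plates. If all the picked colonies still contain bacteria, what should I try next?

We would be relying on a gel to separate organisms when only one of them stays put. Mobile cells probably cross such gels, so replating may just reunite the pair. Extreme dilution prevents reunion, but also withdraws any chemical help. If these rods both follow and support the alga, I could lose months and wrongly declare it impossible to purify.

That is only a suspicion for this organism, but I can test the arrangement that works for some marine picocyanobacteria. I'll place 0.2 µm filters over 0.3% agarose medium, with and without 100,000 live rods per mL. On each I'll spot 10 µL drops holding roughly one alga, then dry them thoroughly so that stray bacteria can't swim. Growth only above the rods would indicate help passing through the membrane. I'll look for about one colony per deposited cell as evidence of clonality, and keep those that pass both broth and DNA-stain checks.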